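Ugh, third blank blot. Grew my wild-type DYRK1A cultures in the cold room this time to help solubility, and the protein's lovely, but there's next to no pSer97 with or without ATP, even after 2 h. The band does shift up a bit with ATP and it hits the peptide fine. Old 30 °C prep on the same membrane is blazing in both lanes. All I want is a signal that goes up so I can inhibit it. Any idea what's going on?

My best bet is that the cold gave you folded, active kinase that skipped Ser97. That site is mainly phosphorylated by a folding intermediate and seems to need activation-loop tyrosine phosphorylation first, which cold may also suppress. Your 30 °C prep did it in the bacteria, while the ATP shift probably reflects other sites.

Keep the cold for its low baseline, and mimic the missing step with a mutation:

- Make Y319E or Y319D. Leave Tyr321 alone, since acidic substitutions there aggregate.
- Express from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C. Purify cold, without phosphatase.
- Incubate on beads with 100 µM ATP and 5 mM magnesium for two hours at 37 °C. Include no-ATP controls and both wild-type preps, then blot for pSer97 and total. Only the mutant should rise.
- Find the linear time range, and add inhibitors an hour before ATP.

While you clone, warming your wild type is a one-day gamble. With 1 mM ATP and 5 to 10 mM magnesium, try 37 to 55 °C for 30 seconds or five minutes, followed by 30 to 60 minutes at 30 °C. Spin, then blot beside an unheated control.

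If everything stays blank, check intact mass or an N-terminal tag, since clipping could remove Ser97 and spare activity. If you co-expressed a phosphatase, check for carryover too.

The fallback is cell-free translation of wild type with compound present from the start. Confirm hits that way too, since the mutant probably mimics the intermediate only partly. Either way, keep the cold prep, frozen in single-use aliquots.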